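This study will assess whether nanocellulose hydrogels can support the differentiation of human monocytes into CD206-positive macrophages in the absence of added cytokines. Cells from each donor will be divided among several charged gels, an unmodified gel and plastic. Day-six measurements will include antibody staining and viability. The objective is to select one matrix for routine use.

Most analysts would first pool the charged gels and compare them with unmodified cellulose. That would blur the main effect, because phosphate is expected to make most cells positive, carboxylate about half as many, and sulfate scarcely more than unmodified fibrils.

We will therefore treat surface group as a categorical factor, with donor as a block. The primary contrast will be phosphate against carboxylate, and 0.5% phosphorylated gel will be the intended routine matrix. Charged gels will have similar substitution, and solids will be adjusted to match storage modulus at 37°C. To limit dilution, each gel will receive one volume of 10× PBS per 19 volumes, then one volume of concentrated cells per 20.

We will report positive fraction and fluorescence intensity relative to each donor's unstimulated and M-CSF/IL-4 controls. Death will be measured directly, since low ATP may reflect altered metabolism. Prior evidence is narrow, so adoption will require our own supply to perform consistently across donors. CD206 alone will not be interpreted as M2a identity.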